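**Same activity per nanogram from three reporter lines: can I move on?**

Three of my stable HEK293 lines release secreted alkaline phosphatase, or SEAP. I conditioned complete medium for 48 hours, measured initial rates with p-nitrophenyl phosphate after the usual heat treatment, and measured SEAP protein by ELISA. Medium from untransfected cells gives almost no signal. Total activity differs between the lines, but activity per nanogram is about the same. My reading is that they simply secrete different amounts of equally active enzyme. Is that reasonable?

**Best answer:** It is. With any secreted enzyme, it is worth asking whether it survives its stay in the medium. Myeloperoxidase is a case where much may not. It reacts with hydrogen peroxide produced in the culture and becomes permanently inactive while remaining visible to an ELISA. Comparing its specific activity across lines calls for catalase during conditioning, followed by antibody capture and washing.

Your enzyme, however, is SEAP. It is a stable phosphatase with no heme and no peroxide-driven catalytic cycle, so that route to inactivation is absent. You have no reason to add catalase or a capture step.

Finish the analysis as you planned. Subtract the untransfected background, confirm that rates are linear with time and sample dilution, and divide activity per milliliter by SEAP mass per milliliter. Show the spread across independent cultures so readers can judge how closely the lines agree. If you also want secretion rates, normalize the total SEAP collected to viable cell number and collection time. Similar ratios with different totals support your interpretation.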